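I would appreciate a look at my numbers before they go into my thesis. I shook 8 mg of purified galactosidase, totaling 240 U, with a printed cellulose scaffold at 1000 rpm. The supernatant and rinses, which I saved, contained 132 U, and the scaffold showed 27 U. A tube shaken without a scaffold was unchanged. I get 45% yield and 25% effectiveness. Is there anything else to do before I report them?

Yes, you need to find out how much protein is in the saved liquid. Your calculation puts all 108 missing units on the scaffold, but agitation with a scaffold can inactivate enzyme without binding it. An unchanged control is entirely compatible with that. For now, your yield is at most 45% and your effectiveness is at least 25%.

1. Check the liquid for precipitate, since precipitated enzyme would be mistaken for bound enzyme.
2. Shake a fresh scaffold in buffer to make a blank, then measure the total milligrams, P, in your supernatant and rinses. Confirm the starting 8 mg with the same assay.
3. Report yield as (8 − P)/8 and effectiveness as 27/[(8 − P) × 30], where 30 U/mg is your initial specific activity.
4. Compare 132/P with 30. A shortfall larger than replicate error means that dissolved enzyme lost activity.

If P is 4.4 mg, your figures stand. If it were 6 mg, yield would be 25% and effectiveness 45%. The size of this effect is established for few enzymes, so only your measurement can settle it.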